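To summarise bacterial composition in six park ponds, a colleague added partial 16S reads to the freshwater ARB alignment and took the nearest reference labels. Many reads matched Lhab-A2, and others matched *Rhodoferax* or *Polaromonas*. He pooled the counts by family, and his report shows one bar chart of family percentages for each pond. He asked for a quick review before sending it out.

His assignments are suitable for this report. Database alignments and labels can mislead when closely related genera must be separated, as with Lhab-A2, which appears to include both *Limnohabitans* and *Polaromonas* relatives. A genus claim would call for realigning references and reads together, including all neighbouring genera, and checking stability across sequence lengths. However, he pooled by family. Both parts of Lhab-A2 fall within Comamonadaceae, as do the other matches mentioned, so moving reads among them leaves every bar unchanged. He can send the report as it stands.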